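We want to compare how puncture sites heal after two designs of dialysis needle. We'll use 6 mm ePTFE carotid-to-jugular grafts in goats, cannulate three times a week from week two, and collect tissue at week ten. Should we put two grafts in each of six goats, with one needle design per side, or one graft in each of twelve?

Your first option alters both members of a pair that normally cover for each other. Damage that an animal tolerates on one side can become lethal when it develops on both, because the work has nowhere else to go.

Here the pair is the jugular veins, which drain the head. Although you are studying punctures, each graft can also provoke stenosis near its venous anastomosis. Both outflows can narrow within about four weeks, and if collaterals don't compensate, the brain swells. You could lose a goat, and both its specimens, well before week ten. Labs report mixed results, so check for this in your own animals.

I would use twelve goats and leave the opposite jugular untouched. Assign six to each needle at random, three grafted on the left and three on the right. This should preserve drainage, though it is a reasoned precaution and won't stop the grafted vein from narrowing. Scan the graft and both jugulars weekly, at a cannulation session. If both veins narrow, get prompt veterinary review for the brain's sake, even when the goat is bright and the graft flows well.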